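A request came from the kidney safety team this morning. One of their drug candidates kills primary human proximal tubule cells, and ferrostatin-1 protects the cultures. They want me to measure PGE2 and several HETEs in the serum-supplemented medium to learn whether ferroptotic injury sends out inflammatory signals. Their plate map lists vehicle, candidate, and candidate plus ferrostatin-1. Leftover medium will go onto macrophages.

This map needs two more columns before I seed anything. Ferrostatin-1 may lower the PGE2 that uninjured cells make, in which case protected wells could match vehicle while the candidate still stimulates production as strongly as ever. I know of that suppression in mouse fibroblasts, but I will have to find its size in tubule cells. The HETEs raise another worry, since serum carries them and they could linger simply because fewer cells are alive to take them up.

1. I will plate vehicle (V), candidate (I), ferrostatin-1 by itself (F), both compounds (IF), and cell-free medium (M) together, with equal serum and exposure time. I will count cells and score death.

2. I will verify that F is measurable above the assay's quantification limit and use F/V to gauge suppression. A negligible drop lets the team interpret rescue as they intended.

3. I will base the verdict on whether IF/F falls to roughly one and lies clearly beneath I/V. The test is the candidate-by-inhibitor interaction in a two-way ANOVA of log concentrations. Comparable ratios get reported as unresolved, however normal IF looks. Absolute levels and confidence intervals go in the report.

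4. I will list a lipid as released only when I is greater than both V and M. Exceeding V alone may mean lost uptake.

5. I will seek confirmation with RSL3 and with FSP1 overexpression, including unexposed overexpressing cells, always measuring the lipids themselves. These rescues prevent both peroxidation and death, so neither proves that dying is necessary. If the team wants ferroptosis specificity, I will add other death triggers that avoid TNF.

6. I will send F medium to the macrophages with the rest. That condition can boost stimulated IL-6 secretion on its own, and omitting it would muddle their readout too.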